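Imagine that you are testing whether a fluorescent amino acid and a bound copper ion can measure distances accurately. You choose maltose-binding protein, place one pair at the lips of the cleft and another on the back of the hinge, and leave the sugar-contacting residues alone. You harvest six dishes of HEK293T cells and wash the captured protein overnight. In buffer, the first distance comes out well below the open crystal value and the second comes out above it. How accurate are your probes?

Notice the pairing of a wild-type pocket with a mammalian host. That combination can deliver protein already clamped shut, probably on something from the cell. Your errors fit, because closure brings the lips together and spreads the back apart. By comparing with the open structure, you may be blaming good probes for the whole conformational change.

Surely an overnight wash empties a micromolar site? It would for maltose, but this apparent passenger can outlast even ion exchange. Glycogen is only a guess, and the evidence is modest, so add maltose yourself and see whether both readings stay closed.

If they do, make W340A. The weakened pocket gives you an open state, at the price of a Kd near 280 µM. Titrate it, remembering that occupancy is [L]/(Kd + [L]). You will need about 10 mM maltose to reach 97%.

Now remeasure quenching in both states, correcting with protein that lacks the copper site. When the pairs move oppositely and saturate near the predicted changes, you can assign the structures and judge your probes.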